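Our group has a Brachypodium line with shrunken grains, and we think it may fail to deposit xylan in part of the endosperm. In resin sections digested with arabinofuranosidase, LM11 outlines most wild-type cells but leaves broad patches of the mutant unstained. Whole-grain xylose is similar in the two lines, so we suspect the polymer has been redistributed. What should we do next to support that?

Treat sections of both genotypes with NaOH before interpreting those patches. Removing arabinose leaves acetyl groups behind, so a difference in antibody access could look just like redistribution. Your similar xylose values fit either explanation.

Swell the walls first, using 2 M urea for 30 minutes followed by PBS washes. Try 0.1 M NaOH for 30–60 minutes at room temperature, then vary dose and duration to find the earliest plateau that preserves the sections. Keep adjacent enzyme-only and buffer-only slides. Wash out the alkali completely, block with 1% BSA for 30 minutes, and leave LM11 on for at least an hour before moving it to 4 °C overnight. Include xylanase and wheat arabinoxylan competition controls on unmasked sections.

Compare matching regions and stages under identical illumination and exposure. Specific labeling in the patches would rule out absent xylan, although it would not prove acetylation, since NaOH also breaks ferulate esters and opens walls. The precedent is qualitative and from oat, so your own side-by-side slides must establish whether Brachypodium behaves similarly.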